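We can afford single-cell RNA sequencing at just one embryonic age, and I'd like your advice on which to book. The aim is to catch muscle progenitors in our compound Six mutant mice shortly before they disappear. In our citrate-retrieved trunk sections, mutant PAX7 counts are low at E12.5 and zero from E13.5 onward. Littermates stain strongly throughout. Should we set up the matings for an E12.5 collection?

Most people would sequence just before the first zero, but that could be days too early. Six loss may lower PAX7 per cell, hiding surviving progenitors even when littermates stain well. Redate the disappearance first. On neighboring sections of older mutant back muscle, compare citrate, acetone and both, with no-primary controls. Use acetone at −20°C for 10 minutes, then air-dry for 10 minutes before blocking. Its benefit is thinly documented, so let specific mutant nuclear signal decide. Restain the whole series in both genotypes, and book an age when the remaining cells are declining.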